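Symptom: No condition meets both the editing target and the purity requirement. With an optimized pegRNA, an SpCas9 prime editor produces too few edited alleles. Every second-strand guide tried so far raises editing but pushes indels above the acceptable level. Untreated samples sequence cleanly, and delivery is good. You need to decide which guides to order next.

The likely cause is that both strands are being nicked before editing finishes. Order edit-dependent (PE3b) guides, which mostly delay the second nick. Using the edited allele as input, find opposite-strand targets whose protospacer contains the edit or whose PAM arises from it. Set the search to NGG plus NAG, since NGG alone often returns nothing and unmodified PAM recognition permits weak but potentially useful NAG nicking. Screen both classes before any more conventional guides. The NAG option is thinly documented, so verify that editing exceeds the no-nick control while indels stay acceptable.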